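Materials that dissolve poorly can do less when you supply more. Take a slowly disintegrating gel film carrying nanoparticles of a barely soluble drug. Increase the loading, and fewer micrograms may come out, probably because the drug precipitates before it can escape.

Or take a plant extract diluted from ethanol onto intestinal cells. Modest doses can make their membranes leak while large ones appear harmless, possibly because the damaging compounds precipitate. In neither case does the top dose tell you what happens below it.

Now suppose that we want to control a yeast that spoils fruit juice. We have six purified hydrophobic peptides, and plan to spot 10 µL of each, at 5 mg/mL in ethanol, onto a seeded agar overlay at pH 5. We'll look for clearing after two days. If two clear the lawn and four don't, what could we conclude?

Notice that each water-repelling compound gets just one chance, at high strength. The spot is our loaded film, and undisturbed yeast are our apparently unharmed cells. Provided ethanol alone does nothing, the two positives count. The four negatives, however, could include our most potent peptide.

Why suspect that? In well assays on bacteria, a hydrophobic peptide can reach its maximum zone at a low dose and give none at ten times as much. We don't know the cause, so don't assume precipitation, and for yeast spots we have to check. Retest all six at 5, 0.5, 0.05, 0.005 and 0.0005 mg/mL, always in 10 µL. Wherever clearing appears, use twofold steps to trace where it begins and ends. Until then, label those four "no clearing at 5 mg/mL".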